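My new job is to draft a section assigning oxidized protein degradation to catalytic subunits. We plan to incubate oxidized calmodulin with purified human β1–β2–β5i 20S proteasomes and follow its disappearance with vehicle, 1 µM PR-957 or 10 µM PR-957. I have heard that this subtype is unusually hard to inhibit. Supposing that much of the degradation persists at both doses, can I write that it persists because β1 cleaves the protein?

I can't name β1 on that evidence. I can say plainly that this intermediate needs more PR-957 to block its chymotrypsin-like activity than immunoproteasome or β1i–β2–β5i does. Its degradation of oxidized calmodulin is only partly inhibited at 1 µM, and 10 µM adds little. Help from a second subunit is the likely explanation for calmodulin, with β1 a candidate. The general dose shift might also reflect a β5i site altered by having β1 in the particle.

I need to titrate PR-957 on calmodulin itself, with and without a β1 inhibitor, since a peptide calibration may not transfer. Alongside, I'll run immunoproteasome, standard proteasome and a known standard/intermediate mixture. A higher dose is my first option for missed β5i activity only if it blocks the intermediate and spares standard β5, which high doses inhibit.

If the β1 inhibitor removes the remainder, I'll call it β1-dependent and measure β5i with an activity probe. For now I'll write, "Another catalytic subunit probably contributes to the PR-957-resistant degradation," and add the β1 inhibitor series.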